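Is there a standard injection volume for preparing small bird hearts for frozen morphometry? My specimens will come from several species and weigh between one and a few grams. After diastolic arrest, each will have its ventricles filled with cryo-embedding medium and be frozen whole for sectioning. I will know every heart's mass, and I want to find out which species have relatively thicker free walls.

Give each ventricle 0.0875 × M^1.05 mL, taking M as the mass of the heart in grams. That is half the allometric stroke volume, or about 0.09 mL at 1 g and 0.18 mL at 2 g.

This will seem too little, since a lifelike diastolic fill would be around three times as much. However, the right free wall can burst on freezing with just one full stroke volume behind it, even if it held during injection. The medium probably swells when the chilled tissue can no longer yield. All the filling has to do is keep the cavity borders distinct.

One half is a working rule that has not been optimized. Section some frozen practice hearts across your sizes and species, and go lower if you find tears or medium outside the chambers. Flattened chambers call for a leak check first. Apply your final fraction to every species.

Cut perpendicular to the long axis, measure untorn hearts at the same anatomical level, and divide by equivalent section diameter. Use the figures for comparison, without assuming they match living dimensions.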